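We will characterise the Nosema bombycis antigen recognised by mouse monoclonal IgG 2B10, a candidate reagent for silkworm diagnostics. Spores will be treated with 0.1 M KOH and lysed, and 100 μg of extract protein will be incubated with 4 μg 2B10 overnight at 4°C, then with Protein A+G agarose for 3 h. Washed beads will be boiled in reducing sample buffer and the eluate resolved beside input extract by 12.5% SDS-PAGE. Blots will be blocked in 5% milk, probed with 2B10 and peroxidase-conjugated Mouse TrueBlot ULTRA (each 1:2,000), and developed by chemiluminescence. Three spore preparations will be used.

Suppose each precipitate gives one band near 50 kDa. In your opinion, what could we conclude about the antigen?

A band near 50 kDa naturally raises the question of heavy chain, since your eluate will contain up to roughly 2.7 μg of it from 2B10. An ordinary anti-mouse secondary would detect that strongly. TrueBlot, however, preferentially recognises native IgG, so it should see the probing antibody and largely ignore the boiled, reduced chains. Appreciable breakthrough would generally require poor reduction or heavy overexposure, and nothing in your plan suggests either.

Boiling can also release some Protein A or G, which may run in this region and bind antibodies on the blot. That is a less likely source than the antigen you have deliberately enriched, and your input lane already provides a check, because it contains neither bead material nor precipitating antibody. A matching input band cannot come from either. If the input were blank, enrichment of a scarce antigen could explain it, and antibody-loaded beads processed without extract would settle the matter.

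I would conclude that 2B10 most likely recognises a spore protein with an apparent mass of about 50 kDa under reducing conditions, with a matching input band making that reading firm. The epitope is accessible in the alkaline-treated extract and survives SDS and reduction, so it is probably linear. The result would not yet establish the protein's identity, its location in the spore or its species specificity. Mass spectrometry of the band and testing against related microsporidia and uninfected silkworm tissue would be the next steps towards a diagnostic.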